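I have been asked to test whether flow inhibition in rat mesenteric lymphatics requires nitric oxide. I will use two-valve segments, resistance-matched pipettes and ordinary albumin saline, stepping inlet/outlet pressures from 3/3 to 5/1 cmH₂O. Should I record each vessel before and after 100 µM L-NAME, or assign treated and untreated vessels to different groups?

The obvious worry is that flow will also change distension, but matched pipettes and symmetrical steps hold the midpoint pressure about steady.

A modest, fixed stimulus is more interesting, since one that never reaches threshold leaves an inhibitor nothing to remove. That happens with three- or four-valve segments, probably because their resistance limits shear. They usually need 1 mM luminal L-arginine to respond, and since that often defeats L-NAME, blockade has to move to separate vessels.

Mine have two valves, however, and most such segments respond in ordinary saline. Each can therefore be its own control. I will equilibrate for 45–60 minutes, record the flow response, allow recovery at 3/3, add 100 µM L-NAME to the bath for 20–30 minutes, and repeat the steps.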